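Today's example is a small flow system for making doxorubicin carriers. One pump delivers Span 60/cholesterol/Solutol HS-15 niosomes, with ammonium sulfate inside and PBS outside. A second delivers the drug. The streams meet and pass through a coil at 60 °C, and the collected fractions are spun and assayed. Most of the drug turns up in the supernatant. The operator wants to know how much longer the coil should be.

A formulator would notice Span 60 passing through a heater set for rigid phospholipids. These niosomes let doxorubicin in without warming, and heat seems to dissipate their gradient. A longer hot coil would probably just give it more time to disappear.

So switch off the heater. Just before the run, transfer the vesicles into 0.1 M Tris at pH 9.0. Pump nine parts of them to one part of 1 mg/mL drug in saline, hold the output in darkness at room temperature, and assay after 15, 30 and 60 minutes.

Why change buffer? The uncharged, permeable fraction is about 1/(1 + 10^(8.2 − pH)), which climbs from one seventh at pH 7.4 to six sevenths at pH 9. That probably explains why you can expect about twice the entrapment, although Tris itself may contribute.

Some uptake requires no gradient, so also run vesicles filled with Tris. Spin drug without vesicles to detect precipitation, and check total recovery for degradation. Support for these settings is thin, so compare heated and unheated runs before rebuilding anything.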